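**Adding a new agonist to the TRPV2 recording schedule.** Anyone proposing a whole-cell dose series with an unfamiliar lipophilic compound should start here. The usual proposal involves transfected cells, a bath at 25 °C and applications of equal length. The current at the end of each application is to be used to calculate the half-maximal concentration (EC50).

1. Schedule a pilot, because unfinished responses can distort an EC50. In HEK293T cells, rat TRPV2 currents evoked by the cannabinoid C16 are greatly enlarged by previous heating, yet go on rising for minutes at 25 °C. That compound needs preheating plus recording at 42 °C. Yours will not necessarily match it.
2. Compare responses with and without one agonist-free ramp from 25 to about 60 °C at 5 °C/s. Preheating is worth keeping only if it increases your signal. Replace the coverslip after each cell, because heat spreads.
3. Under the chosen treatment, watch a low and the highest concentration for two to three minutes each at 25 °C in a few cells. Both matter because speed can depend on dose. Include vehicle to reveal drift.
4. Remain at 25 °C if both give measurable plateaus within your intended application, since warming is then unnecessary.
5. Otherwise, try 42 °C. Take a new baseline, because warmth itself can evoke current, and adopt this temperature if the baseline holds and measurable responses flatten.
6. If currents still rise, they cannot support a steady-state EC50. Examine compound delivery and report responses at a fixed time.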